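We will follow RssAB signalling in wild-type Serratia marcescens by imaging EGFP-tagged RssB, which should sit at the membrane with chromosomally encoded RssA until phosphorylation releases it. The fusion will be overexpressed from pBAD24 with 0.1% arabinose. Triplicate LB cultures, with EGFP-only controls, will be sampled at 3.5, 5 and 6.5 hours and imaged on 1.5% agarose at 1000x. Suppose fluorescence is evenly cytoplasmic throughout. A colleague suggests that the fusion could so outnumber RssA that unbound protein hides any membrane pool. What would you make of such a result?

Evenly cytoplasmic fluorescence would be uninformative about RssAB signalling, and your colleague's explanation is a likely one. It would not show that RssB is phosphorylated throughout or that it fails to bind RssA.

Membrane retention is limited by the number of RssA molecules. As a rough estimate, a chromosomally encoded sensor kinase is present at tens to hundreds of copies per cell, whereas multicopy pBAD24 with 0.1% arabinose can yield many thousands of fusion molecules. Even with every RssA occupied, only a few percent of the fluorescence might be at the membrane. In a cell under a micrometre wide, that faint rim would blur into the bright cytoplasm. The bound and released states would then both resemble the EGFP-only control, and neither replicates nor additional time points would separate them.

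Express the fusion at near-native levels, ideally from the rssB locus, or co-express RssA while recognising that this may alter signalling. Confirm by immunoblot that the fusion is intact, and establish that a non-phosphorylatable RssB variant gives a visible, RssA-dependent rim before interpreting its absence.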